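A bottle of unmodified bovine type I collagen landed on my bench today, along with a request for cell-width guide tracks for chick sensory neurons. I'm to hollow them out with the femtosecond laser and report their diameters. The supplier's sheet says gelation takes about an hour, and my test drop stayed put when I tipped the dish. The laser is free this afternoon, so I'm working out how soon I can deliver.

Surviving a tilt doesn't mean the gel can hold a channel. Collagen written just after setting can reseal when the laser's bubbles shrink away. I'll cast today, keep the gels wet and write about 24 hours later. That figure has only qualitative backing, from 4 mg/ml rat-tail collagen, so I'll also try matching tracks in younger and older bovine gels. I'll measure diameters once the gas has gone, allowing up to two hours, and use the earliest age at which tracks dependably remain open and pass 0.5 µm beads.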